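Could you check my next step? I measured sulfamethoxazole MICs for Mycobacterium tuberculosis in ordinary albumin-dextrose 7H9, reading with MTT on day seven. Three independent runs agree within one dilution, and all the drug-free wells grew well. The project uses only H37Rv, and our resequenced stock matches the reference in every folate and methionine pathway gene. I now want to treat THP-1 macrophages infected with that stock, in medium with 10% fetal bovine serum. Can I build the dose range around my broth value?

Yes, use the MIC you have. Broth values for sulfonamides can mislead when a strain has defective MetH, as CDC1551 does. Vitamin B12, which is missing from 7H9 but apparently available in host cells, then represses the only remaining methionine synthase, MetE. Folate is thought to become trapped, and susceptibility rises sharply. Your stock has the intact H37Rv metH, so it will keep recycling folate when it meets B12. There is no reason to repeat your plates with supplements.

Set up the usual dose response, for example at 0.25, 1, 4 and 16 times the MIC, as solubility permits. Keep the solvent concentration equal throughout, and include a vehicle control. Expose uninfected THP-1 cells to the same doses so that host toxicity is not mistaken for antibacterial activity. Leave your serum as it is.

Lyse and plate replicate wells at the start of treatment and after 72 hours, then compare treated and untreated colony counts. Those counts will tell you how well the drug works against intracellular H37Rv.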